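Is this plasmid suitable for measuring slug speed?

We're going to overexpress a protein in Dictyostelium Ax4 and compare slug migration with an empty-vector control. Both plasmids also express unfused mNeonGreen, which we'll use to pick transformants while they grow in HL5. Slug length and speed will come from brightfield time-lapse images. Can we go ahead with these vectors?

Your speeds and lengths come from slug outlines in transmitted light, and fluorescence enters only when you pick growing cells. Some labs, though not all, find that free mNeonGreen from a plasmid fades in Ax4 slugs, which matters when the slug measurement depends on that signal. Yours doesn't, and the marker works during growth, when you need it.

Keep both vectors. Pick your green transformants, develop the two lines side by side, and calculate each slug's speed as its brightfield path length divided by elapsed time.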